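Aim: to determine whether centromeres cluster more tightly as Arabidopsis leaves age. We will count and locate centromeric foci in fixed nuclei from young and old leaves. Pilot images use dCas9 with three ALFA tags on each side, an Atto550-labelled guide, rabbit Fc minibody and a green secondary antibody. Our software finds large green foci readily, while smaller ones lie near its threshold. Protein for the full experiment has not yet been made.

A missed focus lowers the count just as clustering does, so we will secure brightness before comparing ages. Simply lowering the threshold would admit background spots.

The main step is to produce dCas9 with six ALFA tags on each side. Under minibody and secondary staining, fluorescence is nearly proportional to tag count from three through twelve, so this should about double our pilot signal. Short linkers alone would gain nothing measurable, while twelve tags on each side would weaken labelling and add background.

As the supporting evidence is limited, we will first compare pilot and new proteins at matched concentrations in 25 to 50 nuclei each. We will compute (green foci − green background) / (red foci − red background), using nuclear regions outside foci as background. Absolute intensities will reveal any binding loss that this ratio conceals.

We will then fix one threshold using no-guide controls, confirm overlap with red foci, and compare counts and distances between ages, treating plants as replicates. Fewer foci will be read as clustering only if staining quality is comparable at both ages.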